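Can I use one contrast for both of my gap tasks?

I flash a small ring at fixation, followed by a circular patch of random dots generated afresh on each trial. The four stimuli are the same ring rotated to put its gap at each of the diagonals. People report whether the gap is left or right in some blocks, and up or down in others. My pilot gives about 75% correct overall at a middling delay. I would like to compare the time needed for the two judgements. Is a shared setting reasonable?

Best answer: Yes, use the shared setting and calibrate on pooled accuracy.

That approach causes trouble when the mask hides some items more thoroughly than others and the hidden ones share an answer in just one task. Someone who sees nothing can then guess that answer and look more sensitive than they are. It could happen with thin and thick characters, for example, or with a striped mask resembling only some targets.

Your items are rotated copies of one ring. They have the same area, stroke width and contrast, and fresh random dots favour none of the rotations. Missing the ring therefore says nothing useful about where its gap was. The guessing bonus is (c − 0.5)(b − a)/2, where a and b are the chances of seeing each category and c is how often unseen trials get the first answer. With a equal to b, it is zero however lopsided the guessing. There is no reason to tune the rings separately.

I would proceed as follows.

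1. Give everyone practice on both rules until they are reliable at long delays.
2. Hold contrast and duration constant, and use pooled accuracy to choose about six delays covering the rise from chance to near ceiling.
3. Present all rotations equally often in random order, using the same delays for both tasks. Counterbalance block order and response keys.
4. Fit accuracy against delay for each person and task, with a lower asymptote of 50% and a small allowance for lapses. Plot the fits to confirm that a rising curve suits the data.
5. Read off the delay giving 75% correct, and subtract one task's threshold from the other's within each person.
6. Report the mean difference with a confidence interval across people.

You can read a reliable difference as one gap judgement needing more time before the mask than the other under these viewing conditions.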